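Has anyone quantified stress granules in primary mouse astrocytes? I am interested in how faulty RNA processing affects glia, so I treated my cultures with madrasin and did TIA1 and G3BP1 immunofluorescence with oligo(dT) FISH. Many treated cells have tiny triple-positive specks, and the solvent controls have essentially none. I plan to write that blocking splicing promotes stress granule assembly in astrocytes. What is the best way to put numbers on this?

Counting those specks could give you the opposite of the real effect. Your markers label other assemblies too, and splicing inhibition tends to suppress canonical granules, which you cannot see when the control has none.

Start by identifying the specks, with arsenite-treated astrocytes as a positive control.

1. Co-stain G3BP1 with eIF3b, eIF4B and RPS6, and score each by line profile.
2. Apply cycloheximide at 100 μg/ml for 30 minutes. It holds mRNA in polysomes and dissolves canonical granules.
3. Separately, pretreat with 5 μM ISRIB for 3 hours, and blot for phosphorylated and total eIF2α.

Madrasin puncta typically lack those three proteins, withstand both drugs and involve no rise in phosphorylation. Consider the whole pattern, as some real granules lack eIF3 or bypass eIF2α. Use "stress-like granules" for specks that fit this pattern or remain untested.

Next comes the experiment that decides your claim.

4. Run solvent and inhibitor, each with and without 0.25 mM arsenite for the last 30 minutes. Try isoginkgetin (100 μM, 4 hours) and pladienolide B (0.5 μM, 24 hours), since madrasin puncta have not been traced to splicing inhibition.
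5. Measure positive cells and granule area at several pretreatment times, nesting areas within culture preparations. Granules may shrink well before they disappear.
6. Confirm with SF3B1 knockdown and with thapsigargin as the stressor.

If assembly falls, test the likely cause, a shortage of cytoplasmic mRNA.

7. Check that arsenite still raises eIF2α phosphorylation, that cytoplasmic FISH signal drops and that washout restores granules.
8. Label with ethynyluridine, because blocked transcription also suppresses assembly.
9. Transfect mRNA and look for partial rescue. Include transfected cells without arsenite, as mRNA alone can give granules in up to half of them.

This picture rests mostly on one human cancer line, so titrate everything in astrocytes. For now, say only that madrasin induces puncta containing your three markers.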